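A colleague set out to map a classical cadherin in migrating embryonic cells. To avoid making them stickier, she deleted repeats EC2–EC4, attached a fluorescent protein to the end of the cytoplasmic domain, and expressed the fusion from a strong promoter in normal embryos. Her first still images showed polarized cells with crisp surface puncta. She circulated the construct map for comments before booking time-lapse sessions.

Review: Keep the extracellular deletion, but remove the tail too, fusing the fluorophore just after the charged residues that follow the transmembrane segment. As drawn, the construct resembles a dominant negative and may compete for catenins. Polarized cells can still be completely stationary. The tail is dispensable for this reporter because the doubly deleted protein associates laterally with full-length cadherin.

The risk is inferred from a related construct, and evidence is narrow. Film both versions, compare strongly expressing cells with unlabeled neighbors, and confirm overlap with intact cadherin before interpreting puncta.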